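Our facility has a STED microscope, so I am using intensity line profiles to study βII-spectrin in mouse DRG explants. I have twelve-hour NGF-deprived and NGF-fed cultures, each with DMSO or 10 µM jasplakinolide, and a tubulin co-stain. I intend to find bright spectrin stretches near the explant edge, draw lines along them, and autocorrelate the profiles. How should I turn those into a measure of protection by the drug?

Change how you choose the lines first. That concentration leaves most spectrin periodic but removes it from some lengths of otherwise continuous axon. Searching for bright stretches hides this loss on any microscope. Deprivation alone produces a different defect, in which spectrin remains but loses its regularity, and one pooled score cannot distinguish the two.

Find single axons by tubulin and keep them whatever the spectrin looks like. Move well out from the explant, stopping short of the tips. Healthy proximal axons seem less periodic, although support for this is modest, so compare positions in your fed DMSO cultures.

On aligned overview images, trace each tubulin centerline and divide the length with above-background spectrin by the whole length. Check that tubulin stays sharp and unbroken through each gap.

Next, autocorrelate consecutive 1,900 nm STED profiles, average per axon, and subtract the trough around 95 nm from the peak around 190 nm. See whether omitting blank profiles alters your conclusion. Present coverage beside amplitude, using the fed, drug-treated group to gauge how much spectrin the compound itself displaces.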